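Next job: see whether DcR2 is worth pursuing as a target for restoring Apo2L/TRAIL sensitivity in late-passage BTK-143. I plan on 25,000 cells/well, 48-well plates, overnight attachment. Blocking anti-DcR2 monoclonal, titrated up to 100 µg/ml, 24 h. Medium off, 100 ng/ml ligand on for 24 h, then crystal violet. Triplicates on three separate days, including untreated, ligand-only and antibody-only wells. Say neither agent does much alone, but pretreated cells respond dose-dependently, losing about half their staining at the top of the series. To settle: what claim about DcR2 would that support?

Crystal violet was developed for adherent monolayers, and it relies on healthy cells staying attached while dead ones wash away. BTK-143 is an adherent osteosarcoma line, and apoptotic cells round up and detach, so I think it suits the method. Staining cannot separate death from slowed growth, but losing half within a day of adding a death ligand most plausibly involves killing.

Antibody blockade, in turn, assumes that the cells otherwise ignore IgG. Could a day at 100 µg/ml sensitise them regardless of DcR2? The antibody-only wells would miss that, since sensitisation only shows with ligand. However, I would not expect these cells to carry appreciable Fc receptors, and IgG at this concentration is normally inert to such lines. Azide or endotoxin could stress them, but would have to turn an ineffective ligand dose into 50% loss while doing almost nothing alone. With a clean, preservative-free antibody, that seems unlikely. Removing the medium also limits carryover, while any loss of receptor blockade would understate the effect.

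I would therefore claim that DcR2 contributes to Apo2L/TRAIL resistance in late-passage BTK-143, and that blocking it partly restores sensitivity in culture. That makes it worth pursuing. The result would not show that DcR2 is the only cause, or whether it acts by sequestering ligand or interfering with death receptor signalling. I would firm up the claim with a matched isotype at the top dose, a caspase readout and DcR2 knockdown, expecting them to agree.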